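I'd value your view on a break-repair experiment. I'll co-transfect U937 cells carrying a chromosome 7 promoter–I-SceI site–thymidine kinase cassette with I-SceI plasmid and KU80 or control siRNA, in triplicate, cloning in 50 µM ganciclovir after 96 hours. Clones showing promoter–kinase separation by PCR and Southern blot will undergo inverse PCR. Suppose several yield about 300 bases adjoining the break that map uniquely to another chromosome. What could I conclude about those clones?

The main question is what lies beyond the 300 bases. I-SceI creates ends that can capture DNA fragments or copy sequence from elsewhere, and transfection damages cells and supplies additional loose DNA. An insertion of hundreds or thousands of bases can separate promoter from kinase, so ganciclovir selects it just as it selects a translocation. It can also abolish the spanning PCR product and put the two probes on different Southern fragments if it contains a restriction site. Inverse PCR reads only as far as the nearest such site, so it may never reach the return to chromosome 7. This is a substantial alternative: capture needs only one broken chromosome, whereas translocation generally needs a second break at the same time. KU80 depletion does not exclude either route.

The inverse PCR ligase can also join unrelated restriction fragments. That is less likely here, because such chimeras join at the enzyme's recognition site, whereas these sequences adjoin the I-SceI break. Direct PCR on unligated DNA would settle it.

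The supported conclusion is that these clones have sequence derived from another chromosome joined to the break. They cannot yet be called translocations, and insertions are the likelier explanation. Recover the junction on the other side or obtain long reads across the locus: a bounded donor segment followed by the rest of the cassette establishes an insertion. Count a translocation only when metaphase FISH or chromosome painting shows chromosome 7 joined to the partner.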